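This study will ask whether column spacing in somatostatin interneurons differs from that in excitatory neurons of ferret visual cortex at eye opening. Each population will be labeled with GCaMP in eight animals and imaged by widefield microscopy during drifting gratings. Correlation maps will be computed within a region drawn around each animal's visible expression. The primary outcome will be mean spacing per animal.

The comparison between populations will depend on each first differing from its own uniform control. Wavelet fits can return plausible, reproducible spacings from a region's outline alone, so a significant group difference would be insufficient.

Maps will be filtered at 0.05–3.2 mm and inspected for repeating patches and a dip and rebound in correlation with distance. We will average best local Morlet wavelengths across gridded seeds (k = 7, 24 orientations, 0.4–1.2 mm in 0.005 mm steps).

Each animal's region will then be filled with a constant correlation and fitted identically, with no mean subtraction in either fit. Within each population, a paired test will compare observed and control wavelengths. We will report both, with the 95% confidence interval of their difference. Somatostatin regions will also be applied to clearly modular maps to check that spacing is preserved.

If either population lacks repeating patches or fails to separate from its control, we will report its evoked spacing as not established, without claiming that modules are absent.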